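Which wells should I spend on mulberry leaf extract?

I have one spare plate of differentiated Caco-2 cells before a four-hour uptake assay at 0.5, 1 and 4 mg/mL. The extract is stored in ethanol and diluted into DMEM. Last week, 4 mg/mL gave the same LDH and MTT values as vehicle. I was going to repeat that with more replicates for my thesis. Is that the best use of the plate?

Best answer: Spend it on a dilution series containing all three uptake doses. Use 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625 mg/mL, plus vehicle and fully lysed controls. Dilute in ethanol first, then transfer equal volumes into DMEM. If space is tight, cut concentrations you won't use.

Repeating 4 mg/mL cannot vouch for anything lower. Such extracts can give baseline LDH where they precipitate, yet cause detergent-like leakage when four- to eightfold more dilute. Short-term MTT may miss that injury entirely.

After four hours, work out 100 × (extract − vehicle) / (lysed − vehicle) for LDH. Find the lowest concentration over 10% and use only tested ones below it, however good the higher ones appear.

Solubility costs you no cells. Compare each mixture's absorbance at 370 nm before and after a short, slow spin. A percentage loss that increases with concentration means precipitate is forming.

Support for this reversal is slim, and enzyme inhibition could contribute, so add extract to some lysate as well. Recheck LDH during the uptake run.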